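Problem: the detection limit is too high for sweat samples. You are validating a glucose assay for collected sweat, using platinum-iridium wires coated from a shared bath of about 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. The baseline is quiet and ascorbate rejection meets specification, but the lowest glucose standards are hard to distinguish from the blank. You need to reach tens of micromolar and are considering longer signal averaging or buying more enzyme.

Suspect the monomer concentration first. A dilute bath can produce a tight film containing hardly any active enzyme, giving a slope that is smaller by a factor of tens. Passing the ascorbate test does not exclude this. Extra enzyme is an unreliable remedy, since loading does not follow the enzyme-to-monomer ratio, and averaging cannot remove interference.

Work through these steps on several electrodes.

1. Locate the fault. Measure glucose and hydrogen peroxide slopes on the same wire and divide the first by the second. About 2% is good. A far smaller value with normal peroxide detection implicates the enzyme layer. If peroxide detection is also poor, check the electrode and instrument.
2. Extend the glucose standards toward saturation and fit J = Jmax/(1 + KM/[glucose]). A small Jmax indicates that active enzyme is probably scarce, whereas a large KM suggests that glucose has trouble reaching it.
3. Recoat fresh wires with 300 mM monomer, at +0.7 V versus saturated calomel for 15 minutes, after recording their bare ascorbate currents. This is the change most likely to help. Try 1 mg/mL enzyme alongside 5 mg/mL, as the lower amount is likely to be enough.
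4. Compare the new wires directly with the old recipe. The benefit has not appeared in every laboratory, and it may differ with geometry or measurement format.
5. Consider replacing the buffer with distilled water to reduce interference further. Allow minutes for sealing, and do not judge the film by how fast the deposition current falls.
6. Confirm that coated ascorbate current is around 0.1–0.3% of bare current at 1 mM. Then select the recipe with the lowest ascorbate-to-glucose current ratio at sweat concentrations, where rankings may differ.
7. Recalculate the detection limit as three times the blank's standard deviation divided by the new low-range slope. Verify it with spiked sweat, and recheck the slope after storage.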